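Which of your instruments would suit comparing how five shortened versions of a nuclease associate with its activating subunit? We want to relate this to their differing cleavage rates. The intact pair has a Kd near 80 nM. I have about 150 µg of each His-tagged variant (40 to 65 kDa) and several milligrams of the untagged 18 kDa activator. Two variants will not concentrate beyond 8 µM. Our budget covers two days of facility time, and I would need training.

Biolayer interferometry (BLI) is the one to book. It suits an 80 nM interaction, uses little protein and takes a morning to learn. Calorimetry would consume most of each sample, and 8 µM is marginal for weakened binders.

Beforehand, biotinylate the activator at about one biotin per molecule and desalt it. Load it lightly on streptavidin sensors and dip into the variants, whose larger mass gives the better signal. Six threefold dilutions from 2 µM, at 200 µl per well, use about 25 to 40 µg of each. Use your cleavage buffer with 0.02% Tween 20 and 0.1% BSA, and include buffer-only and unloaded-sensor references.

Spend day one on training and reproducing the intact pair's Kd, so bring full-length nuclease, and run the variants in duplicate on day two. If biotinylation spoils binding, capture the variants on Ni-NTA sensors and titrate your plentiful activator, which also suits very weak binders. Surface plasmon resonance is more sensitive if signals are small, but harder to learn in two days.

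To relate binding to cleavage, use each Kd to calculate occupancy under your assay conditions, then remeasure rates with saturating activator. Variants that recover were limited by association. Those that stay slow may lack something needed for cleavage, or may need the activator as a chaperone while being made, even if they bind it well and the intact pair works after mixing. Before calling a deleted region essential for cleavage, co-express that variant with the activator and compare the purified complex with full-length complex made the same way.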